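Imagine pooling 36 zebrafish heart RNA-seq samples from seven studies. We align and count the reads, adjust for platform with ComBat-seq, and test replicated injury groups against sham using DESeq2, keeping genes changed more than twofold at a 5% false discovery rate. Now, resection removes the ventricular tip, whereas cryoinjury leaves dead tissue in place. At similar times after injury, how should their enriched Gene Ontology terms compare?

Let's start with what each heart has to do. Cryoinjury leaves necrotic tissue to clear and produces a larger transient scar, while resection produces a clot and an open edge to rebuild. Both nevertheless recruit immune cells, activate the epicardium and endocardium, deposit matrix and drive surviving cardiomyocytes to divide. Gene Ontology terms mostly describe processes at this shared level.

Now suppose we reached a wrong answer despite good alignments, tight replicates and tidy corrected plots. Working backwards, we would suspect that injury type travelled with study. Adjusting for platform doesn't remove differences in dissection, fish age or sham surgery between laboratories using the same instrument. With only 36 samples across seven studies, that could readily explain some apparently injury-specific terms, particularly if shams are borrowed across studies. It is much less likely to erase or invent the entire coordinated wound response. We can check by comparing injury with sham within each study wherever possible.

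Could the software have chosen our answer? Another standard package would change some borderline calls, especially in small groups. But to alter the broad result, it would have to discard whole sets of strongly induced matrix, immune and cell-cycle genes. With replication and a twofold cutoff, that is unlikely, and enrichment tolerates some turnover in individual genes.

We should therefore expect substantially overlapping terms at matched times. Inflammation and wound response should dominate early, with extracellular matrix organization, DNA replication and cell division prominent around the first week, often alongside reduced mitochondrial and muscle functions. Cryoinjury may give stronger or longer-lasting clearance and scarring signals, but mainly as a difference in degree. We should use the expressed genes as background and compare effect sizes before calling a term unique, since it may simply have missed significance in the other group.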